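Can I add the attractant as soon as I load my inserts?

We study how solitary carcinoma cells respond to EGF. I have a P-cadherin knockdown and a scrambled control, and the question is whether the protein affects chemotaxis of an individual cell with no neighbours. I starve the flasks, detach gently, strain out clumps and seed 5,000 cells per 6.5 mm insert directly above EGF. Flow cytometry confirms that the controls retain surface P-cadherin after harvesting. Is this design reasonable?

Yes, you can start straight away.

Immediate loading causes trouble when the hypothesis is that a protein restrains migration by joining cells to one another. Dissociated or scattered controls lack those junctions, so they may move as readily as the knockdown. For that question, you would seed densely and starve the cells on the membrane before offering any attractant.

You are asking about a cell with no neighbours, though, and a sparse, strained suspension gives you exactly that. Growing a connected layer first would mix the effects of contact into your measurement.

Keep your protocol. Load the same number of viable cells for both lines, include inserts without EGF to measure baseline crossing, and fix everything at the same time. A condition with equal EGF on both sides will help separate directed movement from a general increase in motility. Express the knockdown count relative to the scrambled count in each independent repeat. Whatever the answer, including no difference, report it as a finding about single-cell chemotaxis.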